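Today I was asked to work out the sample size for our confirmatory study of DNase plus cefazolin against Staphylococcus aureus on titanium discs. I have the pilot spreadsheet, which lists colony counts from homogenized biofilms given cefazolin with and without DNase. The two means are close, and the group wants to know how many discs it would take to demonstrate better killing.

I can't use that gap as the killing effect. DNase may split clusters that outlast homogenization, giving more colonies per survivor, and extra discs won't remove that bias. First I need a small repeat with vehicle and DNase-only arms, plus microscopy of what we plate. If clumping differs, I'll wash out the drug and gently sonicate aliquots from every arm until counts plateau and particle sizes match, validating the settings on dispersed cells to exclude damage. I'll size the study from those counts, accepting that the benefit may still be negligible.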